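Reporter assays are used to sort transcription factor mutants by how well they switch on genes. With the cancer protein EWS/FLI, a mutant may scarcely activate an isolated DNA repeat, yet work on the native promoter, where other factors possibly assist. Wild type activates both, so the control gives no warning.

Two-hybrid assays, which detect protein binding inside yeast, can also suffer from simplification. Proteins that interact when intact may fail once a membrane anchor is removed, perhaps because it holds them in position. Each reduced system omits help that the molecule normally receives.

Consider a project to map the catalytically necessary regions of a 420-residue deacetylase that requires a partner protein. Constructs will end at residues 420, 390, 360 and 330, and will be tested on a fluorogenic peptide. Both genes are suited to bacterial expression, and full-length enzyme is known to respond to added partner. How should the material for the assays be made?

The partner is this enzyme's counterpart to the promoter context or anchor, and full length, like the wild-type factor, may tolerate a deprivation that its variants cannot. Making the constructs alone could thus exaggerate how much sequence catalysis requires.

What the analogies cannot reveal is that help may be needed during synthesis. A truncation that binds added partner without gaining activity can be active when co-expressed, apparently because the partner chaperones it. Co-express all four N-terminally tagged constructs with the partner, capture them and gel filter. Purify each alone as well. Assay with saturating partner, and express each rate per enzyme relative to full length from the same route. Suspect a true requirement only when both routes fail and an unaggregated complex has formed.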